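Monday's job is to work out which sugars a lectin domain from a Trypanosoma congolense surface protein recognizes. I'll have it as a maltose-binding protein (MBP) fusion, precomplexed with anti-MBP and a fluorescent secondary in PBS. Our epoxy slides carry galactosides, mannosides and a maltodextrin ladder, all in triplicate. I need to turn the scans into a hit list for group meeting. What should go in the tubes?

That ladder will attract the tag. I'd instinctively add 10 mM maltose, but it leaves some MBP signal on maltotriose and the longer chains, and I could end up presenting those as hits. Maltotriose clears them, so I'll bind in 10 mM maltotriose and keep it in the washes, trying 1 mM there.

I also need MBP alone, with and without competitor, at matching molarity and with the same antibodies. I'll drop any spot that survives blocking, and list only glycans positive in all three replicates and blank in that blocked control.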